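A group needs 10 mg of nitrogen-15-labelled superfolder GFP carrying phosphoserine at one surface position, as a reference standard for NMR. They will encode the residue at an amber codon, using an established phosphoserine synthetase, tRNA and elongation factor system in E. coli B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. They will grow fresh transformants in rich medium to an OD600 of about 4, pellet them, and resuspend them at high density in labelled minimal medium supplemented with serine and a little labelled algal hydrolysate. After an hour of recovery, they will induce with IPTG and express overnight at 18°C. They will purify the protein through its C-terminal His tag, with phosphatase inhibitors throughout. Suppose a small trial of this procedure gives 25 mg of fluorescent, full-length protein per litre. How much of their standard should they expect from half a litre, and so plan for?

Half a litre at 25 mg per litre gives 12.5 mg, so the group reaches its target only if at least 80 percent of that protein is the phosphorylated form, with no further losses. What did the trial actually count? Fluorescence shows that the protein folded, and recovery through a C-terminal tag shows that ribosomes passed the amber codon. Neither identifies the residue placed there, and a surface position will tolerate almost anything.

That matters particularly in this host. Without release factor 1, a ribosome waiting at the amber codon can accept a near-cognate tRNA and insert an ordinary amino acid such as glutamine. A shortage of charged phosphoserine tRNA therefore yields impostor protein that is full length and fluorescent. The medium could create such a shortage. Deleting serB lets phosphoserine accumulate, but the serine added to feed this auxotroph inhibits SerA, the first enzyme in the pathway that makes phosphoserine. The system's established performance need not carry over to these conditions.

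Phosphate could also be removed inside the cells overnight, before the purification inhibitors are present. By comparison, I worry less about scaling up, which is modest if aeration is matched, or about nitrogen carried over from rich medium, which pelleting and recovery should reduce. Unlabelled serine would dilute the label at some residues, but would not reduce the mass recovered.

Both routes to unphosphorylated protein leave the apparent yield looking healthy. If half the molecules lacked phosphate, the group would have about 6 mg before separating the forms and perhaps 4 or 5 mg afterwards. Left mixed, the sample would give extra NMR peaks and make a poor standard.

I would treat 12.5 mg as a ceiling and plan on half a litre falling short, provisionally budgeting about 5 mg from it. That figure is a rough allowance, since the phosphorylated fraction is unmeasured. Before buying more isotope, I would run the trial protein on a Phos-tag gel, confirm it by intact mass, and size the culture from that fraction.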